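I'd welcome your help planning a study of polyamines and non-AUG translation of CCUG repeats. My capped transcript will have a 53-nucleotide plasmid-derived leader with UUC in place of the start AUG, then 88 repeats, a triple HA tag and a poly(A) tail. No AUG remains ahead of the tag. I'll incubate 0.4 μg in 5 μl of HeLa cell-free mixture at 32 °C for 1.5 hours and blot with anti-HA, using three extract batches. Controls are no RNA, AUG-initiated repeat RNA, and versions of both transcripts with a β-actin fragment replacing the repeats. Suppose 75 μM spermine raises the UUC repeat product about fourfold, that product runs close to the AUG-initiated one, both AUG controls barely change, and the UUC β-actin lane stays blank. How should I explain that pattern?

The plasmid-derived leader may be more than a spacer, since it could supply a near-cognate start. It encodes at most about 2 kDa, so comigration cannot exclude this. However, the UUC β-actin transcript carries the same leader and stays blank, so the leader alone is insufficient. Repeat structure could still stall scanning ribosomes over a leader triplet, but that would change the start site while leaving the effect repeat-dependent.

Spermine also does more than fold RNA: it partly substitutes for magnesium and can alter elongation and RNA survival. These effects, or better membrane retention of the repeat peptide, would need to approach fourfold to explain the result. The AUG repeat control shares nearly the same RNA and protein and barely changes, making this unlikely provided its signal is unsaturated.

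The pattern is best explained by spermine selectively enhancing repeat-dependent, non-AUG initiation near the start of the repeats, with translation continuing through to the tag. Plausibly, spermine stabilizes CCUG hairpins, slowing scanning and favouring a weak start, such as a CUG within the repeat. That mechanism remains a hypothesis. RNA melting curves with and without spermine would test stabilization, and an in-frame stop immediately before the repeats would distinguish leader starts from repeat starts.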